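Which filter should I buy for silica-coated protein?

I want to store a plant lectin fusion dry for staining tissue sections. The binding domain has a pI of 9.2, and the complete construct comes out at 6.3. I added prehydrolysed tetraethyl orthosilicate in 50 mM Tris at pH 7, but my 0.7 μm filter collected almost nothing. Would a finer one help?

Empty filters can result when silica particles stop growing early, probably because an acidic or near-neutral protein attracts anionic silica weakly. Your basic domain need not compensate, so change the buffer first. Try 50 mM glycine at pH 7.4 without Tris or additives, monitoring the pH. Capture can be almost total, whereas adding magnesium to Tris can produce solids that miss most of the protein. Evidence is limited, so compare both buffers at 1 mL. After an hour, spin, wash and calculate capture as 1 − (protein mass in supernatant and wash)/(input mass).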